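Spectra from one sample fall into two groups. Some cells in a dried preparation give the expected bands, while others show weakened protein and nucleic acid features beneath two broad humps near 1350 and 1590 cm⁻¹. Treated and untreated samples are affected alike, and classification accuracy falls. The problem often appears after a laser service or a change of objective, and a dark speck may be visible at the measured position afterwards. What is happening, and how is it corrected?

The laser is charring some cells. The humps are the D and G bands of disordered carbon, and the speck is the burn. Servicing or changing objectives can raise the power density at unchanged software settings.

- Measure power at the sample and restore the previous value, going lower if the spot is now smaller. Otherwise, start around 0.5 to 1 mW at 532 nm.
- Take repeated spectra from several test cells, halving the power until bands stay stable and no humps appear. Recover signal with more accumulations.
- If burning persists, wash away absorbing medium residues, avoid clumps, or measure in liquid.

Exclude burnt spectra, including any in the training set, because baseline correction cannot restore them. Remeasure untouched cells, and check power after every optical change.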